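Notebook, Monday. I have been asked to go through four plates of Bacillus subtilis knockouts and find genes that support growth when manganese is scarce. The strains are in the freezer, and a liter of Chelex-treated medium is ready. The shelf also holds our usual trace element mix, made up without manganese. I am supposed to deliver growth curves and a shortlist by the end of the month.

That mix contains iron, and 1 µM can be enough to erase a hit. I'll leave it on the shelf. Overnights and assays will get magnesium and calcium but no manganese, iron or zinc. Parallel wells will receive 1 µM of each separately, or all three. I want knockouts whose growth relative to wild type is low in the base and recovers with manganese, including those iron rescues. Masking rests on a single gene elsewhere, so these wells are my check. For specificity, I'll ask whether each defect worsens without manganese importers, against the importer-deficient parent.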